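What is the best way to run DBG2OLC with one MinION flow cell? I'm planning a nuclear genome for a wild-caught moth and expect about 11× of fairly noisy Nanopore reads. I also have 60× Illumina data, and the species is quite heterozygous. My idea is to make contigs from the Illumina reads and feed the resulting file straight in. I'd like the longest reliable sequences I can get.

Run it with both filtered and unfiltered contigs, and choose by the results. The contigs serve as anchors for detecting overlaps between long reads. For the spider Stegodyphus dumicola with about 9× PacBio data, screening them by depth and length produces a longer, more contiguous assembly, despite removing around 40% of contig bases. That benefit hasn't been established for Nanopore reads or moths, but if it carries over, your plan would leave the genome needlessly fragmented.

1. Build the contigs, for instance with SparseAssembler. Plot their depth, or read coverage, against length, and note the depth at which long contigs gather.

2. Make one file with everything, one with contigs over 300 bp, and one that also restricts depth to between 0.5 and 1.5 times that value. Add a version with a lower floor, because heterozygous sequence can form genuine contigs at half depth.

3. Assemble each with the same parameters and `LD 0`, so that compressed reads are recalculated. A starting point, tuned on the spider, is `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. You can drop long reads below 1 kb throughout.

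4. Record total length and N50, the size at which sequences that long or longer contain half the assembly.

5. Polish any filtered front-runner and the unfiltered control with Pilon. Use all quality-passed Illumina reads for polishing and mapping. Compare conserved-gene completeness and duplication with BUSCO, along with short-read mapping rates, since duplicated sequence can inflate length.

6. Align the Nanopore reads to both and compare how often several break off at one spot. False joins can raise N50 and escape short-read checks.

Stay with all contigs if filtering gains nothing or harms quality. Otherwise, take the length cutoff alone if it does at least as well, and take both filters if they come out ahead.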